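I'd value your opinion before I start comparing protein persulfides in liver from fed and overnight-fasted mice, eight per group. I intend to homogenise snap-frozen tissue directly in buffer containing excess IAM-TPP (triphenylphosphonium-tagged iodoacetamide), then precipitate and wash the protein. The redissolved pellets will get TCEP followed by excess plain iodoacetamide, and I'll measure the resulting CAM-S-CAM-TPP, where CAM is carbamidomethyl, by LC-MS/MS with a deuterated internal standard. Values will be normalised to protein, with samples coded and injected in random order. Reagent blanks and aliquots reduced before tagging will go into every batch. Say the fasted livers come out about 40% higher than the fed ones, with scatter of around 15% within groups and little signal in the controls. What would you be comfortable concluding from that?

Let's follow the sulfur. IAM-TPP turns a protein persulfide into protein-S-S-CAM-TPP, whereas an ordinary thiol becomes a stable thioether. After washing, TCEP cleaves the disulfide and releases HS-CAM-TPP, which iodoacetamide caps. We therefore need fast trapping, removal of small molecules, and a similar release yield in both groups.

Could the tagged persulfide lose its extra sulfur and become a thioether? Phosphines can desulfurise disulfides, and that material would be invisible to us, with no correction from the deuterated standard. But aqueous TCEP strongly favours ordinary reduction, and both groups carry the same adduct through the same treatment. A shared fractional loss cancels in the ratio. To create a 40% rise, fed samples would need a yield nearly 30% below that of fasted samples, and we have no good reason to expect that in washed pellets.

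Next we should ask whether liver behaves like the clean protein solutions in which this chemistry is simplest. It has abundant glutathione, sulfide-producing enzymes and iron-sulfur clusters, so it could consume the tag or contribute other sulfur species. Homogenising frozen tissue directly into excess alkylator limits further reactions, and washing removes tagged sulfide and glutathione persulfide. The low signal after prior reduction also argues against appreciable background from ordinary thiols or retained reagent. Fasting depletes glycogen and shrinks the liver, which would distort values per gram, but we are normalising to protein.

So we can comfortably conclude that overnight fasting raises protein persulfides per unit of liver protein by about 40%, a clear difference against 15% scatter with eight mice per group. We should describe it as the total trappable pool, which may include some protein polysulfides. It doesn't tell us which proteins changed, their fractional modification, or whether formation rose or removal slowed.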